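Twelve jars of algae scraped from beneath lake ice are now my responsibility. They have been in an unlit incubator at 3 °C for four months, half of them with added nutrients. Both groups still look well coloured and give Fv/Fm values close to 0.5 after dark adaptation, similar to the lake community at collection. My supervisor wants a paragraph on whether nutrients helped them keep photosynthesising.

It is tempting to write that both groups stayed equally active. Yet I have not shown that either is active. Pigment can linger, and residual photosystem II can give a field-like ratio, in cells that move no detectable electrons in the light. I do not know how common that is in lake algae, so I must test these jars.

Each needs a rapid light curve. I will use ten minutes of darkness followed by nine 20-second exposures, climbing to an irradiance that saturates fresh lake material. For every irradiance E, relative transport is rETR = 0.5 × E × (Fm′ − F)/Fm′. Where there is a real response, fitting rETR = E/(aE² + bE + c) gives the maximum as 1/(b + 2√(ac)).

I will compare the groups' photophysiology only if both show transport. Unresponsive jars get labelled "undetectable" once I have checked a filtrate blank and a growing culture. Deciding whether they are dead would take at least a week of recovery with further curves. Until I have measured, all my paragraph can claim is continued variable fluorescence.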